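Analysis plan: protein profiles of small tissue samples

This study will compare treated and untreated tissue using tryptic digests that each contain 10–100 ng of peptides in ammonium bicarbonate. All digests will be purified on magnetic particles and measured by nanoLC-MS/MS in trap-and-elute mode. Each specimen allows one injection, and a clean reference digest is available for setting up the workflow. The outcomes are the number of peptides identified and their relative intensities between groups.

These data arise only from peptides that survive preparation. At nanogram inputs, carboxylate bead clean-up (SP2) loses some, probably by adsorption. We will therefore add mixed-length polyethylene glycol (PEG) beforehand. Although usually regarded as a contaminant, it can outweigh those losses on a system with a trap, especially for hydrophobic peptides.

SDS will not serve as the carrier. The beads cope with 5% at 250 ng, but at 10 ng only about 0.1% is tolerable, and 1% can leave just a quarter of the identifications.

Samples will be processed as follows.

1. Make a 2% aqueous stock from equal parts PEG 200, 400, 600, 3000, 4000 and 8000.
2. Add 0.75 µL to 14.25 µL digest for 0.1% PEG. Use tenfold diluted stock for 0.01%.
3. Add 6 µL washed carboxylate beads at 50 µg/µL, with hydrophilic and hydrophobic types mixed 1:1, regardless of peptide input.
4. Bring to 95% acetonitrile with 399 µL and pipette to mix. Leave for 5 minutes, magnetize for 2 minutes and remove the supernatant.
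5. Wash by resuspension in 500 µL acetonitrile, twice.
6. Pool two 54 µL elutions in 2% acetonitrile, centrifuge at 20,000 × g for 10 minutes and retain the liquid.
7. Concentrate and acidify, with 0.001% PEG 20,000 in the injection vial.

Support for this approach is narrow, and long-term instrument effects are unknown. Before using specimens, we will process reference digest at matching input with 0, 0.01 and 0.1% PEG, alongside unprocessed digest, all in triplicate. We will adopt the lowest concentration that delivers the full gain, since excess PEG can reduce identifications.

Peak widths and log2 intensity ratios will be plotted against retention time. Late losses will flag poor hydrophobic recovery, while broad or displaced peaks will prompt a check for SDS. Both study groups will receive identical preparation.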